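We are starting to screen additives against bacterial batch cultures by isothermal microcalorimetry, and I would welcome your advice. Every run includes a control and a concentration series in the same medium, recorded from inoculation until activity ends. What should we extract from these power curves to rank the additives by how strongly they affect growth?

Extract two parameters from every metabolic phase: maximal rate and apparent nutrient affinity. Ranking by initial growth rate can make an active compound look inert, either because it acts later or because its effects on these two cancel.

Begin by displaying power P as a function of integrated heat H. Let peaks and shoulders guide your division into phases, leaving out transitions and stress tails, and never zero H between phases.

Next, fit each with P = r0·H·(H0 − H)/(H0 − H + Hf). The maximal rate is r0, nutrient would run out at H0, and Hf grows as affinity weakens. Phases peaking near or before H0/2 will not give dependable values.

Finally, pair each phase with its control counterpart and compute x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. At comparable doses, rank by distance from (0.5, 0.5) within each phase, and report both coordinates. A shift in x at constant y reveals compensation.

Supporting toxicity evidence is still sparse, so see whether your ranking repeats, and avoid reading a mechanism into affinity.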